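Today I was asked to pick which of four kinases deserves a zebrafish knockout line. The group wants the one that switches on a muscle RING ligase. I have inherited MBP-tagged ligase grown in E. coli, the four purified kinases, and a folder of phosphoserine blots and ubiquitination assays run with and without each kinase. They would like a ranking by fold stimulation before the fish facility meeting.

A quick ranking could put the true activator last. If bacterial kinases have already filled its site and switched the ligase on, it has little left to do, while a kinase hitting irrelevant empty sites looks impressive on the blot. The evidence for such host modification is thin, but checking costs far less than raising the wrong fish.

I need to make my own baseline. I will hold back untreated ligase, then incubate the rest with or without lambda phosphatase in 1 mM MnCl₂ at 30°C for two hours, at a dose beyond which the signal falls no further. I will remove the phosphatase on amylose resin, since heat or EDTA could wreck the zinc-binding RING.

Stripped ligase then gets an hour with ATP and each kinase, alongside inactive kinase controls. I will compare phosphoserine per MBP and activity per amount of ligase across all samples, checking that the ladders are not ubiquitinated kinase.

If stripping lowers activity against the mock, I will rank by how much each kinase restores. The fish must still establish regulation in vivo.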